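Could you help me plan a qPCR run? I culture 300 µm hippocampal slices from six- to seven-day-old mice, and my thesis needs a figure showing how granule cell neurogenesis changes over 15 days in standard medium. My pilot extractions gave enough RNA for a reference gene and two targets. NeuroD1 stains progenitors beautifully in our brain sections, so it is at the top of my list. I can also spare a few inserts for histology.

The usual choice is to carry a good in vivo marker such as NeuroD1 over to culture, but here that can give the wrong answer. Whole-slice NeuroD1 mRNA may barely change across your 15 days even as production of granule cells falls around 90%. Don't count on glial growth to dilute the signal. Maturing neurons might fail to turn the gene off, although that idea is untested.

1. Spend your two targets on DCX and Hes5. DCX reports immature neurons, and Hes5 reflects the Notch signaling that maintains stem cells. If RNA runs short, keep DCX.

2. Collect baseline slices as soon as they are cut, then harvest near days 1, 3, 7 and 15. Prepare several independent pools of four to six slices each time. A baseline taken after recovery would miss most of the change.

3. Work out ΔCt = target Ct − reference Ct, then percentage of baseline = 100 × 2^−(ΔCt − mean day 0 ΔCt). Look for DCX at about half by day 3, Hes5 slightly lower, and both at 20–30% later. Label the axis as relative expression, because neuron production falls further.

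4. Use your spare inserts to test the markers, since the evidence for these values is narrow and your medium may differ. Apply BrdU for 48 hours, starting on day 0 in one set and day 7 in another. Grow each for 14 more days and count cells positive for both BrdU and Prox1 per dentate area. Discard any marker that stays level while the counts drop.

5. Examine fresh age-matched tissue to account for normal development, and stain for activated caspase-3 to assess progenitor death.

If you later add a drug, repeat the validation, because treatment can separate DCX from other measures of neurogenesis.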